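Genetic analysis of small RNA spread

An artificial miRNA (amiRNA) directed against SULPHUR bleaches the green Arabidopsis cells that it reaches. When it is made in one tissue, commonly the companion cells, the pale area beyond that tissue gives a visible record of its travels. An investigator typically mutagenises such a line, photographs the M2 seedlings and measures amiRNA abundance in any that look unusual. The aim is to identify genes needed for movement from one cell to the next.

Express the amiRNA from the epidermal ATML1 promoter and screen for partial regreening of the blade. Epidermis and mesophyll are separate lineages connected by secondary plasmodesmata, and the epidermis is nearly colourless, so bleaching demands transit through those channels. The vein halos obtained with the companion-cell promoter SUC2 are partly supplied by phloem delivery and primary plasmodesmata. They can remain conspicuous when local movement is badly impaired.

Begin with several single-locus lines, which should have pale blades and green veins. Bleaching and stunting rise together with dose, so select one that is distinctly pale yet fertile. Validate it by expressing tagged P19 from the mesophyll CA1 promoter. This protein sequesters small RNA duplexes and should restore some colour, whereas its binding-defective form should not.

Score M2 plants against the parent as chlorotic area divided by total rosette area. Expect incomplete suppression, sometimes with better growth, because redundancy softens many mutations and severe ones kill.

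Low amiRNA abundance is insufficient grounds for rejection. First calculate R = mesophyll amiRNA / epidermal amiRNA for candidate and parent, ideally including a hemizygous reporter or biogenesis mutant. Reduced production alone should leave R roughly unchanged, whereas a lower R suggests restricted movement.

Confirmation requires normal AGO1 loading. Target mRNA should ideally remain at the parental level in isolated epidermis and increase in whole leaves. Measure physical arrival by immunoprecipitating mesophyll P19 and normalising captured amiRNA to miR159. Assess general connectivity by carboxyfluorescein passage from the upper to the lower leaf surface, and count plasmodesmata between layers, where primary channels do not dilute the effect. Normal graft or root transport does not exclude a local defect.

Evidence for the design's advantage is indirect, and its hit rate is unknown. Crossing a new mutant into both reporters shows which reveals it better. Hits may also affect cargo other than RNA.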